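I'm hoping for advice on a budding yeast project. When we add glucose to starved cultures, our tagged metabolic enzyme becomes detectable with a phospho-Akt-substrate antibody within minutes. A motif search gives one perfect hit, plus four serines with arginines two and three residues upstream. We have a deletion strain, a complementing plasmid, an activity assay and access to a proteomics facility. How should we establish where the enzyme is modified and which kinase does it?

Plan for a series of mutants, because removing the perfect hit alone is likely to leave a band. Glucose triggers cAMP signalling in yeast, and your other four serines look like PKA sites. The antibody can detect such sites despite their missing −5 arginine.

1. Send enzyme from starved and refed cultures for phosphosite mapping. Ask which regions were not covered, since candidates there remain open.

2. Shortlist every glucose-responsive site with basic residues just upstream. If there are several, expect each single mutant to keep some signal. Do not assume the perfect hit supplies most of it.

3. Put wild type, each single alanine mutant and combined mutants into the deletion strain. Sample before and after glucose, purify the enzyme, and calculate R as phospho-signal divided by total recovered enzyme. The retained fraction is (R refed − R starved) for the mutant divided by (R refed − R starved) for wild type.

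4. Keep combining substitutions until the glucose response reaches background. This is the step to budget most effort for. Run your activity assay on the final mutant, since a misfolded enzyme could also lose phosphorylation. Loss of induction implicates the group, so restore serines one at a time to learn which are detected.

5. Confirm each site on the endogenous enzyme with a site-specific antibody that fails to react with the corresponding mutant. Do not discard a site because its mutant kept the motif band.

6. Test the kinase independently. PKA and the Akt-related kinase Sch9 are both reasonable candidates. Use inhibitor-sensitive alleles or suitable pathway mutants, with a known substrate of each to show that the perturbation worked.

Support for the predicted mutant pattern is qualitative and rests on very little protein diversity. If only one recognizable site proves to be phosphorylated in your enzyme, one substitution may suffice.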